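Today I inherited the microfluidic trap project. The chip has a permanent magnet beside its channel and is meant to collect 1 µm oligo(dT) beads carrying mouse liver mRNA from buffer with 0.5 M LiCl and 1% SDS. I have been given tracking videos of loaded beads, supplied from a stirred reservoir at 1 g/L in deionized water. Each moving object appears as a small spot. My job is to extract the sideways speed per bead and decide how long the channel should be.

Ordinarily I would average the tracks and call that the single-bead speed, but that assumes each spot is one bead. In water, RNA-loaded beads at this concentration can grow into clusters of roughly 3 µm within minutes, stirring notwithstanding. Clusters move toward a magnet faster, so I would make the channel too short.

My instinct says the salty buffer should be worse. With SDS present, however, the beads should stay around 1.1 µm, and those slow singles are what the chip must catch.

I need new videos in the working buffer. I will probe-sonicate the feed before each run, starting with our highest bead concentration, and check binding capacity afterward. I will size reservoir samples immediately and every five minutes, confirm singles at high magnification, and redisperse if the size climbs. Then I can estimate the minimum length as L = Uw/v, using mean flow speed U, channel width w and a conservative single-bead sideways speed v.

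The evidence covers only one bead product with purified RNA, so liver lysate and our dilute washes each need their own check.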